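A score that responds to two things can make a difference in one pass for a difference in the other.

Infrared indices of leaf water can rate the underside of a wheat leaf wetter than its top, although the leaf has only one bulk water content. Surface structure or composition probably affects the same wavelengths. Keeping to one face removes that difference from the comparison.

In learning experiments, choosing the less rewarding of two options is counted as exploration. After the rewards switch, however, people who simply stick with their former choice earn the same points. In both cases, the groups being compared differ in an unwanted contributor to the score.

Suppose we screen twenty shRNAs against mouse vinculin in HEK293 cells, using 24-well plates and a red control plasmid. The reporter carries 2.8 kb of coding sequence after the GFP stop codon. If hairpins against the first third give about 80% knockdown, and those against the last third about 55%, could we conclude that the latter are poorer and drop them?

These groups also differ in an extra respect, their distance from GFP, which corresponds to leaf structure or habit. Remaining fluorescence is the score. Inserts of 1.5–3 kb can understate knockdown, and distant sites tend to fare worse, possibly through RNA folding or continued translation after cleavage. The result could therefore arise among equally good hairpins, and dropping them might lose the best one.

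Sharing a full-length reporter does not ensure a fair ranking. Before rejecting anything:

1. Map the sites and divide the target into overlapping fragments of about 400–650 bp, keeping a few dozen bases around each site.
2. Clone each in the sense orientation directly after the GFP stop codon.
3. Test every hairpin on its own fragment at 48 hours, with empty-vector and non-targeting controls for that fragment.
4. Favour knockdown above about 75% with red unchanged, and confirm finalists on the native transcript.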